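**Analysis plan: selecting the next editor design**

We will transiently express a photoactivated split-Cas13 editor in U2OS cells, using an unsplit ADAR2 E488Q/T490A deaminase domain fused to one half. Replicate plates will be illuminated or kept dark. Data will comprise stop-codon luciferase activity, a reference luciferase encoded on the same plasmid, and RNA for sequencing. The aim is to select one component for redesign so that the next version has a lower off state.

The primary comparison will be between the deaminase-bearing half without a guide and the complete, targeted editor in darkness. This overexpressed deaminase restores some reporter signal independently of guide and Cas13, so dark activity cannot simply be assigned to annealing or reassembly.

We will also include the reporter alone and test the half and complete editor with targeting and non-targeting guides. Deaminase expression will be kept comparable, readings will be divided by reference luciferase, and RT-PCR products will be sequenced to confirm editing. Induction will be the complete editor's light value divided by its dark value.

If leak requires the targeting guide, its persistence with the lone half will direct us to the guide. Its loss will direct us to reassembly and a comparison of split sites.

If the guide-free half reproduces most of the leak, we will first compare deaminase variants in light and darkness. We expect quieter variants to sacrifice induced signal and will not assume a better ratio. We will adopt one only if adequate induced editing remains.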